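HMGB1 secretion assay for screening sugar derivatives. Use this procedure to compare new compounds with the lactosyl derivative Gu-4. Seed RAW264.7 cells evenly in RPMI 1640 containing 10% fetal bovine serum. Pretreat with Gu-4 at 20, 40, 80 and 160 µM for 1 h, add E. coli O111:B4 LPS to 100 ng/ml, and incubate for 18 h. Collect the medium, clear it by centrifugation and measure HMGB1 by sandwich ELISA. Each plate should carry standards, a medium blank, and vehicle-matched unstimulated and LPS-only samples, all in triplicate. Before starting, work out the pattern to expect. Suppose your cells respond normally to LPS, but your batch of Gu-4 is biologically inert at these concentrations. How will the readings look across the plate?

Let's follow what goes into each well. LPS at 100 ng/ml activates RAW264.7 cells, serum supplies the binding protein that helps present it, and 18 h is long enough for HMGB1 to accumulate. An inert compound leaves all of that alone, so we need to ask whether anything else could change with dose.

We might first worry about death, since the ELISA cannot distinguish secreted HMGB1 from leaked HMGB1. LPS can slow proliferation and cause some leakage, but this dose usually leaves most cells viable, and its contribution is shared by every stimulated well. To bend the curve, Gu-4 would have to change survival or cell number, which an inert batch won't do. At 160 µM it adds well under 0.1% to the medium's osmolarity, and the vehicle is matched. A viability check becomes important when a compound actually shifts the signal.

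Next we have the serum, which can contribute cross-reacting bovine HMGB1 and proteins that mask some of the antigen. These would have to swamp the LPS response to change our pattern, which is unlikely at 10% serum, and the medium blank shows the background. The plastic and the clearing spin likewise treat every sample alike. Finally, a sugar preparation could carry endotoxin, but traces would add little to a near-saturating LPS dose.

So we expect the standards to rise normally, the medium blank to read lowest, and unstimulated cells to sit somewhat above it. LPS-only wells should be clearly higher, perhaps severalfold as a rough estimate. Wells with 20, 40, 80 and 160 µM Gu-4 should all match LPS alone within replicate scatter, giving a flat, elevated line with about zero inhibition.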